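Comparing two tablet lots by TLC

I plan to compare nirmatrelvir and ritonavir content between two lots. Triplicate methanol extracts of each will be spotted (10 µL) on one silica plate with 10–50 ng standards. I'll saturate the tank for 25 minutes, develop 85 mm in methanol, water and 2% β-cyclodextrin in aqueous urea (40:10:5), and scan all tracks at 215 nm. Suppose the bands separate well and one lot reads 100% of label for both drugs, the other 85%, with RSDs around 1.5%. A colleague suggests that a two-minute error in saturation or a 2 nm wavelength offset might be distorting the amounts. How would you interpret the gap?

For either error to create the gap, it would have to affect one lot differently from the other. Here both lots and the standards share one plate, one development and one scan. Two minutes more or less of saturation might shift the Rf values slightly, but it would shift them for all tracks, and the bands are well separated. A 2 nm offset could change absorbance noticeably near 215 nm, but each drug's response would change by essentially the same proportion in samples and standards, so calibration cancels it.

The difference is also far larger than the scatter. With triplicate extracts and RSDs around 1.5%, its standard error is roughly 1.1 percentage points, giving a 95% confidence interval of about 12 to 18 points around the observed 15.

I would interpret this as a real difference in content. The first lot is at label, and the second contains about 15% less of both nirmatrelvir and ritonavir in the tablets sampled.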